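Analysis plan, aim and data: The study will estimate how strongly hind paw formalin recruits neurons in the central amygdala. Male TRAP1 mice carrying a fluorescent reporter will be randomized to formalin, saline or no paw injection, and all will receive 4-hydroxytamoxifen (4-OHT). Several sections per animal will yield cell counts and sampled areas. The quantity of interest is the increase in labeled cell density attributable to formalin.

Most investigators would begin by timing 4-OHT to peak Fos, one or two hours after the stimulus. We will not, because in these mice a two-hour delay lets saline alone increase central amygdala labeling, and one hour probably does too. Such a schedule risks lasting labeling of cells that respond to injections in general.

The delay will instead be fixed at five hours, which leaves saline close to baseline while preserving a strong formalin signal. Paw injections at 9:00 will be followed by 4-OHT at 14:00, and mice without a paw injection will be dosed in that same afternoon session.

A scorer unaware of treatment will calculate each animal's density as total labeled cells divided by total sampled area. The sample size will be the number of mice. The group given only 4-OHT will define the baseline and will be plotted beside the other two.

Our primary estimate will be mean formalin density minus mean saline density, both at five hours, with a Welch 95% confidence interval. If that interval lies above zero, we will conclude that formalin recruits neurons beyond the control injection.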